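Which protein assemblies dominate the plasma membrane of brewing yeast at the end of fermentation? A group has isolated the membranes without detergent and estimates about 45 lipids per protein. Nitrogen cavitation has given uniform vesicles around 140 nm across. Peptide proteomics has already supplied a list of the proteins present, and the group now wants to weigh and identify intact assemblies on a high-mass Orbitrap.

Work backward from the identification. Signal-to-noise grows roughly as the square root of the number of scans, and a fragmentation spectrum needs about 2,000 microscans. A spray that fails a quarter of the way through thus yields half the signal-to-noise. Because protein-dense vesicles aggregate easily, the additive should stabilize them.

One step earlier, the precursor must escape its bilayer in the source. Strong superchargers accomplish this for liposomes with up to 1,000 lipids per protein. Here 1,000/45 is about 22, suggesting that much gentler assistance will serve. Copying the glycerol-free liposome formulation would sacrifice stabilization for strength that is probably unnecessary.

A mildly supercharging stabilizer satisfies both constraints, and plain glycerol is one. Spray about 300 μg/mL protein in 500 mM ammonium acetate containing 5% (v/v) glycerol. Begin near −160 V desolvation, 300 °C and 5 V in the collision cell.

This reasoning is plausible but not established for yeast. Omit glycerol from one portion, change nothing else, and compare resolved complexes and signal duration. Deeply embedded proteins may escape detection either way.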